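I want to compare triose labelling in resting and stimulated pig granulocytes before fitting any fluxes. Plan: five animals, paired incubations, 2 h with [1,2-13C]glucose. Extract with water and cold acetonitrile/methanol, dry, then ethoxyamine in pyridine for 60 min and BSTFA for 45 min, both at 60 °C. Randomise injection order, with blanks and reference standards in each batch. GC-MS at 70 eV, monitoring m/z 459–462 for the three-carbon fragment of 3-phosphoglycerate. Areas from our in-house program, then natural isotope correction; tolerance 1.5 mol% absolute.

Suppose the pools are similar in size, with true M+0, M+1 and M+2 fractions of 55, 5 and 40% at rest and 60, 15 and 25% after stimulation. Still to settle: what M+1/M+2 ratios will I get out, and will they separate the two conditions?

The main thing that could distort these ratios is the derivative's own isotope envelope. With four silicons, m/z 459 carries roughly 36% at M+1 and 20% at M+2. At rest, that adds about 20 units to a true M+1 of 5, giving raw ratios near 0.47 and 0.86. Your correction removes this, provided it uses the whole ion formula, C14H36O7PSi4. The ion retains all three carbons, and your window covers M+0 to M+3.

Co-elution, detector saturation or uneven integration could leave a residual bias. However, the true M+1 gap is 10 points and the M+2 gap is 15, against a tolerance of 1.5. Erasing those gaps would take errors several times that tolerance, acting differently in the two conditions. Similar pools and randomised injections make this unlikely, and your standards should expose detector or integration errors that large.

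Expect corrected M+1/M+2 ratios of about 0.125 at rest and 0.60 after stimulation. Even with both fractions off by 1.5 points in the worst directions, the ranges are 0.08–0.17 and 0.51–0.70. The resting ratio will be proportionally less precise, but the conditions should separate clearly, by nearly fivefold.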